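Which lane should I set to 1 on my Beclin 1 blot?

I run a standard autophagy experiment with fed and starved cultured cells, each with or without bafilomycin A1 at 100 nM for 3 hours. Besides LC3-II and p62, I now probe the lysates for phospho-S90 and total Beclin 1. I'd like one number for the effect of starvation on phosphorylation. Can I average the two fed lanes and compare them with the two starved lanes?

Set the untreated fed lane to 1, and compare it only with the untreated starved lane. Your number is starved divided by fed, after normalizing each phospho band to total Beclin 1.

Averaging can shrink the apparent response because bafilomycin also affects upstream signaling. Your exposure is enough to bring up phospho-S90 in full medium, so a band there need not mean exhausted nutrients or a bad antibody. Report treated fed over untreated fed as a separate drug effect. Don't subtract it from the treated starved lane, since the responses may not be additive.

Reactive oxygen species appear to be responsible, though the evidence is slim. To check, preincubate extra fed wells for 1 hour in 5 mM N-acetylcysteine, then continue with and without bafilomycin and look for loss of the induced band. Analyze these separately, because antioxidants can affect autophagy too.

You still need the treated lanes for flux, which is loading-normalized LC3-II with drug minus without. If the drug raises phosphorylation about as much as starvation does, try a briefer treatment.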